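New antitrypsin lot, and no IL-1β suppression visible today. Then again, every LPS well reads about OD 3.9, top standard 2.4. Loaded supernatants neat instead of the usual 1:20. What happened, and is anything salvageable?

Loading neat almost certainly saturated the ELISA. At OD 3.9 you are well above the top standard and near the reader's limit, so even strong suppression could be invisible. This plate says nothing yet about the new lot, but the experiment is salvageable if you have leftover supernatant.

1. Rerun at your usual 1:20 with fresh standards, adding 1:100 in case this donor responded strongly. About 15 µL of supernatant covers duplicate 100 µL wells at both dilutions. Keep samples at 4 °C for a rerun tomorrow, or at −80 °C for longer.

2. If you saved none, check the culture plate for residual medium. It is only comparable if the cells have not continued incubating since harvest.

3. If nothing remains, repeat the stimulation with the old and new lots side by side on the same donor's cells, including each lot without LPS.

Don't extrapolate the curve or dilute the developed wells, because the assay itself has probably plateaued. Any wells within the standard range, such as unstimulated controls, are still usable.

If the diluted samples are in range and still show no suppression, then do the lot comparison, checking protein concentration, elastase inhibition and endotoxin. If today's plate included wells with antitrypsin alone, look at those now, since IL-1β above the medium control would hint at contamination.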